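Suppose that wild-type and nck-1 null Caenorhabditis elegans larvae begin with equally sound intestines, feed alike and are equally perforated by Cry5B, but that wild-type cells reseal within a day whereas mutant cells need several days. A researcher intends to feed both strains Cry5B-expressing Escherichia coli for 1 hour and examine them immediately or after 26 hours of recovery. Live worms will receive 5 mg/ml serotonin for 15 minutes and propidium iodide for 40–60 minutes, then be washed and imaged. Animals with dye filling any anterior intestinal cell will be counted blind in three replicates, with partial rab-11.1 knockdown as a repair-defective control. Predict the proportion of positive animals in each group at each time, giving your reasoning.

Propidium iodide enters intestinal cells from the lumen when their apical membranes are perforated, and serotonin stimulates pumping so that the worms swallow it. Because the dye is supplied after any recovery period, it reports whether cells are leaky at that time. Both strains should therefore stain at first, but mainly the mutant should stain a day later.

This reading would fail if nck-1 cells admitted dye without any toxin, since that leakiness would resemble failed repair. However, the strains begin with equally sound intestines, and intact membranes exclude this charged dye over an hour of staining. Any dye taken up by endocytosis would appear in puncta, which would not meet the criterion of a filled cell. The strains also feed alike and receive identical staining, so there is no reason to expect appreciably more background in the mutant.

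The straightforward prediction holds. **Immediately after exposure, most animals in all three groups should be positive**, with similar proportions in wild type and mutant. **After 26 hours, few wild-type animals should be positive, whereas most nck-1 mutants should remain so**, because their resealing takes several days. The rab-11.1 knockdown animals should also stay well above wild type, although partial knockdown may give an intermediate value. Exact percentages cannot be predicted, but equal initial staining followed by this divergence indicates slower membrane repair in the mutant.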